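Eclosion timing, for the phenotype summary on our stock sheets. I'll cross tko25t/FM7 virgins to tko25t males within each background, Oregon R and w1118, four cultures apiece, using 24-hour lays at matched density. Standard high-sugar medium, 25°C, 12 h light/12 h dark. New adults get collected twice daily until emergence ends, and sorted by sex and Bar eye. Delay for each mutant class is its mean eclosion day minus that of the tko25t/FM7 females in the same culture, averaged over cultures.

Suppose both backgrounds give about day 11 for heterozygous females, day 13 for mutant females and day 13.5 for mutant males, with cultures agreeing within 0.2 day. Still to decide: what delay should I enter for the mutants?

The reference flies are females carrying FM7 and one copy of tko25t, so their timing need not exactly match wild type. To change the entry, though, that offset would have to be a sizeable part of two days. The tko25t allele is recessive, and one copy of the balancer should have little effect on timing, with any slowing making the delay slightly conservative. Sex does not affect the female comparison. Males normally emerge a few hours after females, which could explain some of their extra half day, but not the main delay. Heterozygous sisters also share the mutants' food, crowding and temperature, making them a suitable reference.

The delays are 13 − 11 = 2 days and 13.5 − 11 = 2.5 days, both at least ten times the spread between cultures.

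For both Oregon R and w1118, enter: "Eclosion is delayed by about 2 days in homozygous females and 2.5 days in hemizygous males, relative to tko25t/FM7 sisters, at 25°C on standard high-sugar medium (four cultures per background)."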